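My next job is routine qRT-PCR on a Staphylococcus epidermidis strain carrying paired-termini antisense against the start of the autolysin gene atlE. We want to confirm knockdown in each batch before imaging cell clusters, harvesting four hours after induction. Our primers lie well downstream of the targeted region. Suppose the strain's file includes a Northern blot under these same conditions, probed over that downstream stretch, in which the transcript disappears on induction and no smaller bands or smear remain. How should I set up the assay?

The useful detail is where that Northern probe sits. It covers the region our primers amplify, and it finds neither full-length message nor leftover pieces after induction.

I would ordinarily hesitate over downstream primers with this sort of construct. In this species, paired-termini antisense can wipe out most of the qRT-PCR signal at its binding site while the signal farther along persists. Different labs see different things, so an uncharacterized strain calls for a second pair across the target boundary and a test of mixed induced and uninduced RNA.

But that false negative needs downstream RNA to remain in the sample. Here the blot shows that it goes, with our construct and at our harvest time. A blot also involves no reverse transcription or PCR, so obstruction of those reactions can't account for the loss. Our primers will register it.

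That leaves an ordinary assay. I'll split each batch, induce one half and harvest both at four hours, keeping to the conditions on file because knockdown can weaken with time. Empty-vector cultures with and without inducer will show whether the inducer itself affects the reading.

I'll extract the RNA, treat it with DNase and reverse-transcribe equal amounts. Each plate will carry no-template and no-reverse-transcriptase wells. I'll make sure that the reference gene is steady and that both primer pairs amplify with close to a doubling per cycle.

For each half, ΔCt is the atlE Ct minus the reference Ct. Induced ΔCt minus uninduced ΔCt gives ΔΔCt, and I'll report 2^(−ΔΔCt) as the fraction of atlE RNA signal remaining, along with the primer location and harvest time.

There is no need to order anything new for this strain. I'll go ahead with the downstream primers we have.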